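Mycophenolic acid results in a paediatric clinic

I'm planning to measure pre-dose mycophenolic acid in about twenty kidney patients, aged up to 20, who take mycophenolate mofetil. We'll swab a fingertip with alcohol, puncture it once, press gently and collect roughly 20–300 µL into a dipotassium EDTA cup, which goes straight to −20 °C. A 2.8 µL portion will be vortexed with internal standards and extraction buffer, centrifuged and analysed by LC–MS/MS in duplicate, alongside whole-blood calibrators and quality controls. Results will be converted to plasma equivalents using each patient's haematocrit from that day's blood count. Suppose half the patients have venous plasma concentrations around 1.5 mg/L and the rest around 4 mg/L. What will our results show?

The instrument responds to total mycophenolic acid extracted from whole blood. Almost all of the drug resides in plasma, bound to albumin, so the cells mainly dilute it. Freezing lyses them without changing the amount in a well-mixed sample, and dividing by one minus the haematocrit recovers the plasma concentration.

Tissue fluid could dilute a fingertip sample. However, making 4 mg/L look like 1.5 would require over 60% of the sample to be drug-free fluid, whereas gentle pressure probably contributes a few per cent. Capillary and venous concentrations should also be close before a dose, when levels change slowly.

The much more abundant glucuronide can fragment in the ion source and give the parent drug's signal. Routine chromatography separates this more polar metabolite, and prompt freezing limits its hydrolysis. A sample without mycophenolic acid would therefore show essentially no peak at the correct retention time, while the internal standard would reveal any suppression hiding a real peak.

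The results should show two clearly separated groups, with plasma equivalents near 1.5 and 4 mg/L. At a haematocrit of 0.35, the uncorrected whole-blood values would be about 1.0 and 2.6 mg/L. Individual converted results may differ from venous plasma by roughly 10–20%, far less than the gap between the groups.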